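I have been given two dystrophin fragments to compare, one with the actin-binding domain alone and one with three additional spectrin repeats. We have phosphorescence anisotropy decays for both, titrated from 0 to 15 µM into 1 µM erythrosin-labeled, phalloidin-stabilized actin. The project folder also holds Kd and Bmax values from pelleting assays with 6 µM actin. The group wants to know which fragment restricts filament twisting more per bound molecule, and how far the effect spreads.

Both answers depend on how much was bound in the cuvette, and nobody has measured that. Constants fitted at 6 µM actin are apparent and might hold at 1 µM for one fragment but fail for the other. If true occupancy were half my estimate, I would report half the effect per molecule and roughly half the spread. I must account for ligand depletion, but that calculation still assumes the constants transfer.

So I will cosediment both fragments with 1 µM actin over the full titration, matching label, phalloidin, buffer and temperature. Using 240 µl instead of 40 µl keeps the same amount of actin. These pellets alone will supply v, the molecules bound per protomer.

I will convert initial and final anisotropies using θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))], then fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 for bare actin. I will report maximal restriction, θ0 − θsat, separately from n, the approximate number of protomers affected, and claim cooperativity only if the curve clearly beats a line.

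Evidence for such transfer failures is slim, so I will overlay the old predictions to see whether ours suffer from one.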